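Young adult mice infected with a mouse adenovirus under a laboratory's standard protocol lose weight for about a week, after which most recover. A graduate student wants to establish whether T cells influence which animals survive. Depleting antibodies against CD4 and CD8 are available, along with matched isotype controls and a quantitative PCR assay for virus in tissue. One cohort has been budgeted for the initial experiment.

The customary screen removes both subsets first, wrongly assuming that this must produce the largest effect. Because T cells can cause injury and regulate one another, losing both can be less lethal than losing either.

Begin with concurrent isotype, anti-CD4, anti-CD8, and combined groups, powered for the single depletions. Test each against isotype by log-rank at 0.05/3. Sustain depletion, weigh daily, and assay survivors' tissues around day 21, since unchanged survival can conceal delayed recovery or clearance.

In other models combined depletion is the most harmful, so compare all four groups to establish your own pattern.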